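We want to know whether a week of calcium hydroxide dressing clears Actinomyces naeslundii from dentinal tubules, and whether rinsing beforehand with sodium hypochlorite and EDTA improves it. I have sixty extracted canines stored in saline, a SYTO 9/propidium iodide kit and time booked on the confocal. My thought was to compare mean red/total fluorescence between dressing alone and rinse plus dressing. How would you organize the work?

Your combined arm could win on red/total without killing one extra cell. Hypochlorite breaks down dentin collagen, especially when paired with EDTA, and the eroded tissue can stain red-orange by itself. Staining lies between tubules near the canal, then narrows to their walls and fades, resembling a disinfection gradient. Only one arm will have that damage, and rinsing will not undo it.

1. Keep hypochlorite out of all cleaning and shaping. Instrument under saline, apply sonically activated 17% EDTA, and flush with ultrapure water. Use spare teeth to find the minimum exposure that opens tubules.
2. Reserve untreated infected and uninfected canines. Most importantly, take additional uninfected canines through each entire regimen, including the week of dressing. Image them at identical settings, depths and root levels to estimate each arm's background. The artifact has been described by only one group, mainly qualitatively, and there is no correction factor to borrow.
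3. At high magnification, separate bacteria inside tubules from matrix haze and rings. Verify that your criteria yield almost no killing in uninfected teeth. If they cannot, declare the fluorescence confounded and answer the question by culture, which this artifact does not affect.
4. Cut coronal, middle and apical cross-sections. Eradication area is the outlined zone of dead bacteria minus the lumen. Obtain colonized area the same way from green signal in infected controls. A single depth is unreliable because sclerosis restricts mesiodistal penetration.
5. Split each section into 16 equal sectors. Divide the number with green bacteria inside the treated zone by the number evaluable.
6. Fit treatment, root level and sclerosis grade with a random intercept for tooth. Log-transform skewed areas, use a beta-binomial model for sectors, and compare arms level by level.

Present area and survivors together as exploratory measures. Experience with them is limited to straight canals and single-species biofilms, so pilot them with your dressing.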